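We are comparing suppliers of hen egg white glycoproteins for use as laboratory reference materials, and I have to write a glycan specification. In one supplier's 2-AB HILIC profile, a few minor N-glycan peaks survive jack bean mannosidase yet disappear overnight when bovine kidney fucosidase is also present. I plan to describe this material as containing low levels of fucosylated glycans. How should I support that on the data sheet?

Hold that statement until you have two more measurements. Compare a β-N-acetylglucosaminidase-only digest with untreated glycans to see whether those peaks shift and thus end in GlcNAc. Also obtain their masses, checking whether each composition requires fucose (146.06 Da) or just additional GlcNAc (203.08 Da). Claim only the fucose confirmed there.

Your present evidence is insufficient because kidney-derived fucosidase can carry glucosaminidase at up to around 0.2%. Overnight, that trace can probably open GlcNAc-blocked arms to mannosidase, erasing small peaks that never contained fucose. Lots differ, so a fucose-free, GlcNAc-terminated standard digested identically will show whether yours does this.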